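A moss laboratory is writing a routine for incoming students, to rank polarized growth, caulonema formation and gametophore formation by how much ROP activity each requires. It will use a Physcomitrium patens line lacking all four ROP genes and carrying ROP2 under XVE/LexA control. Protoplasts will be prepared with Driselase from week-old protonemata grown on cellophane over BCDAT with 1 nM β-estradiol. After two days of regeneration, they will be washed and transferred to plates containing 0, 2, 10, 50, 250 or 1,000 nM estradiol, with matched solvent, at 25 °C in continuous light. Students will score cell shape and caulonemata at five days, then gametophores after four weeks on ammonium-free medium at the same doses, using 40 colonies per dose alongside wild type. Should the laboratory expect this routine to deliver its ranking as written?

I first wonder about carryover, since estradiol and ROP2 from the starting culture could support some early polarity after washing. That might blur the five-day score, but the zero-dose plates should expose it. Ammonium suppresses caulonemata and five days is early, though wild type will show whether that score is usable. Solvent is matched, and 40 colonies should reveal large shifts. Nor do I need ROP activity to be proportional to dose, since an ordering only requires that it rise with dose.

But do these doses span the thresholds? A series from 2 to 1,000 nM makes sense for driving XVE towards strong overexpression. Here it only has to restore a signalling protein to a null background, and a little expression may be enough. The starting material tells me something about how little. Moss without ROP grows as round cells, yet this line supplies protonemata on 1 nM estradiol. So polarized growth is already supported at half the lowest nonzero test dose, whether by induction or by promoter leak.

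Could I still get a ranking? I could if caulonemata and gametophores both needed more than 2 nM and appeared at different steps. Nothing given establishes that, and a level sufficient to build filaments may well support the later transitions too. If even one is rescued at 2 nM, it risks tying with polarized growth. Students could then spend over a month seeing failure at zero and rescue everywhere else, and mistake that for equal requirements.

I would not count on the routine as written. I am confident that it misses the range where polarity becomes limiting, though I cannot place the other two thresholds. I would rebuild the series around the low end, using 0, 0.01, 0.03, 0.1, 0.3, 1, 3, 10 and 100 nM, and run it once through gametophore scoring to confirm that each process goes from absent to present before handing it to students.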